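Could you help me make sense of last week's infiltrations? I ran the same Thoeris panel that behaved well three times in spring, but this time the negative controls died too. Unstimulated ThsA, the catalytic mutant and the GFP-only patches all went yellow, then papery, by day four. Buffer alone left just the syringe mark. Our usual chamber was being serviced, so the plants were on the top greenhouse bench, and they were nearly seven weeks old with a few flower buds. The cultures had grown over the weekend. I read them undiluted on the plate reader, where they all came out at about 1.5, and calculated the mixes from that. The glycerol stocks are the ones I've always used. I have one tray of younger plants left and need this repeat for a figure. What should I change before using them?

My best bet is that you infiltrated far more Agrobacterium than you intended, into plants that were already stressed. Death with GFP but not buffer points to the bacteria rather than Thoeris. Undiluted weekend cultures are beyond the reader's linear range, which probably explains why they all read 1.5, and a well's short light path lowers the reading further unless corrected. Old cultures also carry many dead cells. Budding plants on a hot, bright bench probably made matters worse.

Streak your usual stocks and grow fresh overnight cultures with selection. Pellet, wash once and resuspend in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone. Read a tenfold dilution in a 1 cm cuvette, then mix to your spring densities, measured the same way as then if that differed. Otherwise, use an OD600 of 0.2 to 0.3 per strain, with equal totals below about 0.8. Rest the mixes for two hours.

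Use the young plants at four to five weeks, choosing expanded leaves. Move them now to the serviced chamber, once its settings are checked, or to a lit shelf at 22 to 24 °C.

Before committing the tray, spend two plants on a pilot. Infiltrate GFP at total ODs of 0.2, 0.5 and 1.0, alongside the catalytic mutant and your activated positive. If the negatives are green at day four and the positive dies, run the panel. Put the same mixes into a leftover greenhouse plant if you have one: healthy negatives there blame last week's inoculum, while death only there blames the plants or bench. If the tray is already five weeks old, skip the pilot and run the spring conditions, with both controls on every leaf.

Should dilute GFP still kill young leaves, make fresh buffer and check any shared strain, such as p19, for contamination. Sow another tray today so that the figure has a fallback.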